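Two days after a course of tamoxifen, a mouse testis can be full of sperm precursors lacking an essential protein. Several days later those cells have died, and the survivors are mostly ones that escaped gene deletion. The general point is that a sample shows an intervention's effect only if the affected material is still there.

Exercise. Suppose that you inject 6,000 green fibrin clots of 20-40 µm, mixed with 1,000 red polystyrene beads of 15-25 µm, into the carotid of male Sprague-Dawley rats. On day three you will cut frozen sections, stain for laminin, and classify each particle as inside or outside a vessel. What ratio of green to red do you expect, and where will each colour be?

Solution. Three unobserved days separate delivery from scoring, and only one particle is degradable. Over such a gap, a mixture shifts towards whatever resists removal. The clots match the deficient cells and the beads match the survivors. Expecting six to one, you might wrongly decide from red-only sections that fibrin never lodged.

The analogy gives the direction, but the speed is a fact about this model. Expect roughly no green anywhere, and red mostly inside vessels. Small clots can be undetectable in rat vessels and parenchyma within 24 hours, even though they persist for days in mice. Few rats and only one preparation support this, so test your own batch.

Collect brains immediately after injection and at 1, 3, 6 and 24 hours, excluding any with few or no beads. Divide each clot-to-bead ratio by the initial one to estimate the fraction remaining, and classify fibrin while enough is left. Use day three and later for bead extravasation alone.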